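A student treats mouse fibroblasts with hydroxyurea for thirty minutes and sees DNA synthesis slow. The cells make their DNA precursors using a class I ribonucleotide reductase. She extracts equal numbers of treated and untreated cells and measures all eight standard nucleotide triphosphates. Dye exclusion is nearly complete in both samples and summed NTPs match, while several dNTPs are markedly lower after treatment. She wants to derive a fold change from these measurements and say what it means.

**Step 1. Describe the pool.** Let p be the amount of one dNTP in an intact cell. Then:

dp/dt = synthesis − incorporation − other losses.

If a drug reduces incorporation while leaving synthesis running, p rises until feedback or breakdown restores balance. This can happen with hydroxyurea in organisms that use a class II reductase. These fibroblasts depend on class I, which the drug inhibits. Synthesis falls first, and continuing incorporation drains the pool.

**Step 2. Describe the extract.** Cells with broken membranes lose their nucleotides. For N harvested cells with an intact fraction f, the measured amount is approximately:

A = N × f × p.

**Step 3. Compare the samples.** Using t for treated and u for untreated gives:

At/Au = (Nt/Nu) × (ft/fu) × (pt/pu).

Extensive death would lower the middle factor and imitate depletion. Here, cell numbers match and both intact fractions are close to one, so At/Au = pt/pu.

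**Step 4. Consider the NTP reference.** If q is summed NTPs per intact cell, the normalized fold change is:

R = (pt/pu) ÷ (qt/qu).

A rise in q would lower R without any loss of dNTPs. Her NTP totals match, so normalization returns the same answer as the direct comparison.

**Step 5. Calculate and interpret.** She should simply divide each treated amount by its untreated amount and report the absolute values alongside. Marked decreases in several dNTPs support the ordinary conclusion that hydroxyurea has restricted precursor supply.

The derivation does not say how far each pool will fall, and reports on individual dNTPs are mixed. She should check the pattern across all four in independently treated dishes.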